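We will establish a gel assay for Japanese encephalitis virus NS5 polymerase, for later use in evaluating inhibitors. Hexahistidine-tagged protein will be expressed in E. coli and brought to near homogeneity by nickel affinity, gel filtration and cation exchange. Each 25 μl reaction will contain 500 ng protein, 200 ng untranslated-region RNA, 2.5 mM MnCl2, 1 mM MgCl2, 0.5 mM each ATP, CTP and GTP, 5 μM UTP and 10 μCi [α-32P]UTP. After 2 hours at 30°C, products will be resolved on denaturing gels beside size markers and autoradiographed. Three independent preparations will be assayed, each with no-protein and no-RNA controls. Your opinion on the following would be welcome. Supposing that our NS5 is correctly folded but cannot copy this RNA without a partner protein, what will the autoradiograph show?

The expected result is an essentially blank autoradiograph. If NS5 cannot copy this RNA alone, the complete reactions should resemble the no-protein and no-RNA controls, with no product at template length or above. Any unincorporated UTP left on the gel will run near the front in all reaction lanes.

The possibility worth weighing is that traces of E. coli enzymes label the added RNA. Such a band would require both protein and RNA, so it would pass both controls, and radiolabelling in manganese is a sensitive way to reveal it. However, the enzyme would have to survive three different separations and then incorporate UTP appreciably. Host RNA polymerase is about four times the mass of NS5, is acidic and copies RNA poorly, so gel filtration and cation exchange should remove it well. Polynucleotide phosphorylase is also large and acidic, and uses nucleoside diphosphates. Poly(A) polymerase strongly prefers ATP, which is unlabelled here and in hundredfold excess over UTP. Carryover would be a serious concern after nickel affinity alone, but it is unlikely to give a convincing band with this purification and nucleotide mixture.

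The straightforward expectation therefore holds. All three preparations should give no specific labelled product, with at most faint background on long exposure. Correct folding will not make up for the missing partner, which would have to be supplied before the assay could be used to evaluate inhibitors.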